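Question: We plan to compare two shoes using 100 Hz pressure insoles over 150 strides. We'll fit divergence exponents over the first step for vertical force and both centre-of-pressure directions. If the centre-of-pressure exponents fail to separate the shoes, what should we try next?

Best answer: Start with the setting that your different measures share. Anything tested outside its own working range can look useless. A wall-digesting enzyme that prefers acid barely softens a leaf when injected in neutral buffer.

Your one-step window could be that buffer, catching only the start of the centre-of-pressure curves and missing a later shoe effect.

On treadmill force plates, the rapid rise lasts roughly 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral centre of pressure, and longer for anteroposterior, and waveform period is no guide. Insoles may differ, so plot your own curves until they flatten. If a rapid rise accounts for most of each one's height, refit between 10% and 90% of that height, measured from the starting value. Check that your conclusion survives slightly different thresholds.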